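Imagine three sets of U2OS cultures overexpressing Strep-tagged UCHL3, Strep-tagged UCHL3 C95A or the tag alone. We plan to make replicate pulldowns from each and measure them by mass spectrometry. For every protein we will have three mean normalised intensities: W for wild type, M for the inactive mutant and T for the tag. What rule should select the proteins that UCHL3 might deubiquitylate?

Each intensity is roughly background plus specifically bound protein. With equal bait recovery, write W = T + w and M = T + m, where w and m are the amounts retained by each enzyme.

The familiar rule, M/W > 1, is satisfied only when m exceeds w. It therefore assumes that inactivation improves the recovery of every substrate. Ku80 breaks that assumption. UCHL3 deubiquitylates it in vitro, and overexpressed wild type retrieves it from U2OS cells, yet C95A does not detectably do so. With w positive and m near zero, M/W falls below one and Ku80 is rejected. This follows whatever causes the loss, although how many proteins outside the Ku80 complex behave this way is uncertain.

What we need is evidence that either w or m is positive, which gives the procedure.

1. Calculate W/T and M/T separately. Retain a protein if W/T ≥ 2 or M/T ≥ 2 at a 5% false discovery rate, taking these as conventional starting values. A low M never cancels a passing W/T.

2. To examine w and m for one partner, blot small pulldowns of all three constructs at matched bait recovery. If both are near zero, pick another partner. If m is lost, use wild type against the tag. If m is at least w, use both baits. These terms belong to that partner alone and do not identify a mechanism.

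3. Neither term measures cleavage, so measure it independently. For Ku80, expose GFP-Ku80-expressing cells to 500 μM phleomycin for 1 hour, isolate the fusion on beads, wash with high salt and halve the beads. Incubate with 1.53 μg of GST-UCHL3 or GST alone in 41 μl at 30 °C for 20 minutes, and blot for a fall in ubiquitin. Tailor the stimulus and reaction for other proteins.

We therefore take the union of the two bait-versus-tag lists forward for catalytic testing.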